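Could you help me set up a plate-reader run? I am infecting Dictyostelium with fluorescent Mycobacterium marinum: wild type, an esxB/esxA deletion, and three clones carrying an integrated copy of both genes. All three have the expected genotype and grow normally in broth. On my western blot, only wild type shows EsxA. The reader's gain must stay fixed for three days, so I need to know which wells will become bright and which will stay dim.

A blot like yours arises when a strain makes less EsxA than the antibody can detect, which may still be plenty for intracellular growth. The wild-type band proves only that wild-type amounts are visible. Plan for your three clones to become about as bright as wild type, with only the deletion staying dim. Grouping them with the deletion could make your forecast wrong by nearly the whole gap between the controls.

Use one gain for all strains, leaving room above the expected wild-type endpoint. Keep all three clones, match the starting loads, and read for about 72 hours at 25°C in at least three independent experiments. Divide each curve by its first reading. At a time chosen beforehand, calculate rescue from those fold changes as (complement − mutant)/(wild type − mutant). A value near one means full rescue.

The evidence behind this forecast is narrow, and an individual clone may fail, so use your first run to check it. Report every clone, and describe the blot separately from growth.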